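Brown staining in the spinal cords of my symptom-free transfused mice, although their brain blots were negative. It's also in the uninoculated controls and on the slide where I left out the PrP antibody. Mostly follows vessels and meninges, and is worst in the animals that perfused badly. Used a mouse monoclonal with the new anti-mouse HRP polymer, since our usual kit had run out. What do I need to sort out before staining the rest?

Your new anti-mouse polymer is almost certainly binding the mice's own IgG in residual blood and meninges. Red cell peroxidase may contribute. Staining without primary antibody isn't evidence of PrP, although it could hide real deposits.

1. Separate the causes on a badly perfused control, running polymer plus DAB on one section and DAB alone on another, both with your usual block. Staining only with polymer means IgG, while staining with DAB alone means peroxidase.
2. For IgG, use a mouse-on-mouse kit, and check whether your usual kit was one. Alternatively, block with unconjugated anti-mouse Fab fragments at about 0.1 mg/mL for an hour before the primary. Ordinary serum blocking won't fix it.
3. For peroxidase, use fresh 3% hydrogen peroxide for 10 to 15 minutes.
4. If background persists, switch to a validated rabbit anti-PrP antibody with a mouse-adsorbed anti-rabbit polymer, or a biotinylated primary with avidin and biotin blocking.

Before committing study sections, run a known prion-positive section, an uninoculated cord and a no-primary slide with identical retrieval and DAB times. Proceed when your worst-perfused negative is clean and the positive still stains well.

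Then restain fresh sections from the cords you've already done and read them blind, since negative brain blots don't exclude early cord deposition.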